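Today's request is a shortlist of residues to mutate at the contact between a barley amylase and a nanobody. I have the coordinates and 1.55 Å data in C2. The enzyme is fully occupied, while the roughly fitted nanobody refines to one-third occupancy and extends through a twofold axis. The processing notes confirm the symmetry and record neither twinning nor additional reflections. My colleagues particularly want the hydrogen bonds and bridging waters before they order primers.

The shortlist depends on which nanobody orientation owns each patch of density. Here two are superimposed at any contour, and an apparent bridging water could be the mate's side chain. Rebuilding comes first.

1. I choose a threefold supercell that packs without clashes under C2. Supposing it runs along c, it holds three translated enzymes and one nanobody, all fully occupied.
2. I reindex as (h, k, 3l) and, crucially, give unmeasured reflections free-R flags too, keeping the old ones. REFMAC5 then supplies calculated terms that pull the orientations apart.
3. I correct the nanobody, one enzyme and the solvent, recopying that enzyme, applying NCS restraints and checking geometry every cycle.
4. I return to the measured cell with one enzyme, put the nanobody and its solvent at 0.33, and refine once against the original data. This is the model to analyze and deposit.

No observations are gained, and difference peaks repeat with the old cell, so chemistry must decide where each water belongs. The approach rests on one structure. I will shortlist only contacts with sound rotamers and clean difference density after collapsing.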